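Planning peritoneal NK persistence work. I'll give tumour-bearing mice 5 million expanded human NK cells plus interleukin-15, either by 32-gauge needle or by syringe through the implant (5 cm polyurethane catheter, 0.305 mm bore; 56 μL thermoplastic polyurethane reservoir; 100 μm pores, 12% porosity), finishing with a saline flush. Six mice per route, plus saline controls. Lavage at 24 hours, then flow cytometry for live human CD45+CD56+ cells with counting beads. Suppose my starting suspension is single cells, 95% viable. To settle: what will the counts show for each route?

The comparison turns mostly on how many live cells leave the implant, so I would start with retained volume. Your catheter holds about 3.7 μL, making roughly 60 μL with the reservoir. Without a flush, that would strand 30% of a 200 μL dose. With one, the loss shrinks quickly: even if the reservoir behaves as a fully mixed chamber, a 180 μL flush leaves only about 5% of those stranded cells behind.

Next is whether the membrane traps cells. Expanded NK cells are roughly 10 μm across, so single cells should pass readily through 100 μm pores. The 12% porosity does not mean that only 12% get through, because the fluid carries them to the openings. Clumps could block pores, but your suspension is single and healthy, and a prompt flush leaves little time for settling or adhesion. Tissue overgrowth could matter after prolonged implantation, though nothing you describe suggests obstruction. Losses would probably need to reach a third or more to stand out against lavage variability, and I would expect much less.

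Shear is also unlikely to separate the routes. The catheter bore is roughly three times that of a 32-gauge needle, so at equal flow its wall shear is around twenty times lower. The needle is the harsher passage, but lymphocytes generally tolerate that brief exposure with gentle injection.

I expect a clear population of live human CD45+CD56+ cells at similar counts by both routes, with essentially none in the saline controls. Both will yield well below the 5 million injected, because cells die, attach to omentum and tumour, or escape collection. Use a flush of about 200 μL, and match total volume and interleukin-15 dose between routes. Similar counts would support comparable delivery and recoverable cells at 24 hours, with longer persistence needing later time points.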